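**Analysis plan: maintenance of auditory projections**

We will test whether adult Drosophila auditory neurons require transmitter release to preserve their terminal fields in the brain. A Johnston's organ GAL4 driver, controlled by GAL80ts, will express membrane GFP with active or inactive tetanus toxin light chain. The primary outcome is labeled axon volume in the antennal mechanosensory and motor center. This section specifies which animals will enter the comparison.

We will minimize toxin exposure by keeping flies at 17°C until about adult day eight, then inducing at 27.5°C for four days. Younger animals and prolonged induction at 30°C carry more risk of toxin injury, which the inactive control cannot separate from silencing.

Because this schedule is borrowed from a single olfactory class, a pilot will vary age, temperature and duration. A blinded observer will grade axon beading, fragmentation and loss, and downstream sound responses will test the block. Raw volumes will be compared under the mildest effective condition, applied identically to both genotypes.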